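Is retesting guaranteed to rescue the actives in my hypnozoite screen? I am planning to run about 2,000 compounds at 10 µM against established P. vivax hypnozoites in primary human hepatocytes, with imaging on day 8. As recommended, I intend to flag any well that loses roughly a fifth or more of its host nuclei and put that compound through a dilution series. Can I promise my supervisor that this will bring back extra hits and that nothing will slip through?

A quick reading of the primary plates could go wrong in both directions. You could reject a useful compound, since hypnozoite counts often rebound at doses that damage hepatocytes. You could also accept a useless one, since toxicity can lower parasite counts, even with only 15–20% nuclei loss. Your plan addresses both errors, but it is a precaution that may recover few hits, and a nuclei count from one well can miss many toxic compounds.

Here is how I would run it.

1. Calculate nuclei loss for every well as 100 × (1 − nuclei in the well / mean nuclei in vehicle wells). At about 20% or more, call the compound unresolved, whether its parasite count is high or low.
2. Retest each of those compounds in duplicate at twelve concentrations, starting at 50 µM and diluting threefold. Find the concentration that causes 20% nuclei loss.
3. Plot parasites and nuclei together. Leave points that show both toxicity and rebound out of the sigmoid fit, but keep them on the graph.
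4. Base your verdict on the doses that spare the nuclei. Reproducible inhibition there counts, even if it is partial. Inhibition seen only alongside host loss does not establish a hit.
5. Check the assay by taking a known active, such as maduramicin, into its toxic range, with uninfected wells at the highest doses. If a rebound starts where nuclei fall, toxic wells cannot be scored as negatives. Objects counted in uninfected wells point to an imaging artefact. A rebound with intact nuclei could involve solubility, dispensing or unnoticed host damage, and an absence of rebound clears only the compound you tried.

Tell your supervisor that the retest gives the flagged compounds a fair reading, without promising a yield. Then budget the plates for it, score the wells with intact nuclei normally, and confirm their hits.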